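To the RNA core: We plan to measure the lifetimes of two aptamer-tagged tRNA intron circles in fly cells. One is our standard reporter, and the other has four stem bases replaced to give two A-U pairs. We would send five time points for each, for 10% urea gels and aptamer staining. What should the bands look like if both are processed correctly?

Your two products match in predicted length but are circles of different sequence. Circular strands may retain structure during denaturing electrophoresis, so equal length doesn't guarantee equal migration. Your A-U version may run above the standard, and either may split in two. Treating the upper material as mis-spliced would lead you to omit valid signal from the decay curves.

A few substitutions can slow a circle of this kind without altering its splice junction, and doublets can occur with only one junction sequence, probably because of folding or base modification. We cannot predict whether yours will shift, or how far.

Please reserve some starting RNA from both constructs for reverse transcription, divergent PCR and junction sequencing, including each band of any doublet. Meanwhile, our report will list any shift as unexplained. If the junctions match, we will state that no change in splice sites was detected.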